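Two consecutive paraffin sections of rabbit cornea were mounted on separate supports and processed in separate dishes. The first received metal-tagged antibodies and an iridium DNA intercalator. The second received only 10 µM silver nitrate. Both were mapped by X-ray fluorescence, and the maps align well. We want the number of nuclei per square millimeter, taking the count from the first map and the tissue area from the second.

Each pixel reports metal bound to tissue plus any metal deposited on top. When silver nitrate follows iridium on one section, flakes containing both can form, so apparent nuclei equal true nuclei plus miscounted flakes. That would call for omitting silver.

Here the stains never shared a section or a dish, so the mixed-flake term is zero. Iridium therefore marks nuclei, and silver marks tissue, as usual. Count the nuclei, N, in a matched region. Multiply its silver-positive pixel count by the pixel area in square millimeters to obtain A. The density is N/A.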